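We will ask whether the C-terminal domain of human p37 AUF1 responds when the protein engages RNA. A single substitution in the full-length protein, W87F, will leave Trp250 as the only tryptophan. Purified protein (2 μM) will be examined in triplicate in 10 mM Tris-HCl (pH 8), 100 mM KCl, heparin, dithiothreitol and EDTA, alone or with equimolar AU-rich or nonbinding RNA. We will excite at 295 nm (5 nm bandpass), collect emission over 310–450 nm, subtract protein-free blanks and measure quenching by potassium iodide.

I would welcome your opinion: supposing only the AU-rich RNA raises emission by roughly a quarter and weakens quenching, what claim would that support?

That result would support the claim that binding AU-rich RNA changes the environment of Trp250 in the C-terminal domain, leaving it less accessible to solvent. In that sense the domain responds to RNA engagement, consistent with a local conformational change.

The assignment rests on Trp250 being the source of the signal. The protein also contains many tyrosines, but they absorb very little at 295 nm, even allowing for a 5 nm bandpass. Their emission peaks near 303 nm and is weak around 340–350 nm, where a fairly exposed tryptophan emits. That small contribution would have to increase many times over to raise the total by a quarter, so tyrosine is not a credible explanation.

The two measurements also reinforce each other. Higher emission indicates that Trp250 is less quenched by its surroundings, and weaker iodide quenching indicates that it is harder to reach. A longer fluorescence lifetime alone would have increased quenching. The unchanged signal with nonbinding RNA ties both effects to binding, and any absorption of the exciting light by RNA would lower the signal.

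I would report the spectra and Stern–Volmer slopes and word the conclusion as an RNA-dependent change around Trp250 in the W87F protein. The shielding could come from folding, protein contacts or nearby RNA, whose negative charge also repels iodide, and the claim does not require choosing among them.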